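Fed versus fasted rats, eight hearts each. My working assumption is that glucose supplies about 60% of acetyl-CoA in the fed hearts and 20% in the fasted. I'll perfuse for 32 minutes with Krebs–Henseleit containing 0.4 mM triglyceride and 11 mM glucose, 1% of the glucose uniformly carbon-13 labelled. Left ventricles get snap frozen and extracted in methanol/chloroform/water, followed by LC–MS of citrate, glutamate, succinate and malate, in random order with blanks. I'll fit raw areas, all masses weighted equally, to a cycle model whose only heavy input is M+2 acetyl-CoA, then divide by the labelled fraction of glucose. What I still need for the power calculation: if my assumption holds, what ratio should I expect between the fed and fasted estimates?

The raw areas include natural isotopes, which the model can only interpret as tracer. These metabolites naturally carry roughly 4–7% M+1 and 1–1.5% M+2, whereas the glucose will label just 0.6% of acetyl-CoA in fed hearts and 0.2% in fasted hearts. An equally weighted fit would read that background as roughly two extra percentage points of enrichment in both groups, giving about 2.6% versus 2.2%.

Expect a ratio near 1.2 instead of 3, with both glucose contributions impossibly above 100%. Before calculating power, add natural abundance correction, check it against unlabelled hearts, and raise the labelled glucose to around 25%. A ratio near 3 then becomes a reasonable expectation.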